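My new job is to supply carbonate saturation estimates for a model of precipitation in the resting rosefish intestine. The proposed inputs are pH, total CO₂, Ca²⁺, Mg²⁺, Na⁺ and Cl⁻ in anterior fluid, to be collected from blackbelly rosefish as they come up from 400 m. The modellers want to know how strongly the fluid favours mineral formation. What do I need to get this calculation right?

Ordinarily I'd put deck concentrations straight into a speciation program, but those may describe capture more than rest. Compared with recovered rosefish, deck fish have Na⁺ more than tripled, osmolality up by about half, more Cl⁻ and less Mg²⁺. Saturation is calcium activity times carbonate activity divided by the solubility product, so changes in ionic strength and ion pairing carry into my answer. Total CO₂ doesn't differ detectably after recovery, but that can't vouch for the other inputs.

I need fish held at 6°C with daily water changes, sampled over weeks until their ions settle, and then measured for every input. I should also compare equally fasted, recovered fish at rest and after an eight-minute warming tow, with a non-absorbed tracer in both groups' water.

Why would deck fluid be so different? Most likely, seawater enters during capture, adding sodium and diluting the magnesium that the gut has concentrated. That fits the pattern but is still an inference, which the tracer would test.

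I'll calculate saturation from recovered fish, label it a resting laboratory estimate, and run deck values as a separate scenario.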